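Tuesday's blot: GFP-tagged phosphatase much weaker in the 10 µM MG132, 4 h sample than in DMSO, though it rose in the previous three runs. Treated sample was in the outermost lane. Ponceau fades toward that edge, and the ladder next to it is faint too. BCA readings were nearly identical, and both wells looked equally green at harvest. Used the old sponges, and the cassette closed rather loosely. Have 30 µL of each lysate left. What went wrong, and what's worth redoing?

This was almost certainly poor transfer at the edge of the gel. Worn sponges and a loose cassette give weak contact, and the faint ladder can't be explained by anything in your cells. The matching BCA readings and green wells also suggest the lysates are fine.

Redo only the blot. Load the same amount of protein as before, ideally using no more than half of what remains, with DMSO and MG132 side by side in central lanes and a ladder on each side. Use new sponges, or add filter paper until the cassette closes snugly, and roll out bubbles. Check the Ponceau before blocking and continue only if it is even. Staining the gel afterward with Coomassie will reveal any protein left behind.

If the ladders transfer evenly but the treated lane is still pale, suspect loading and recheck that sample's concentration. If the Ponceau is even and the phosphatase is still lower, probe for ubiquitin to confirm the MG132 worked, then repeat the treatment with a fresh aliquot, lysing in SDS in case the protein became insoluble.

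Record Tuesday's blot as a failed transfer and don't try to rescue it by normalizing. The rerun can stand as your fourth replicate.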